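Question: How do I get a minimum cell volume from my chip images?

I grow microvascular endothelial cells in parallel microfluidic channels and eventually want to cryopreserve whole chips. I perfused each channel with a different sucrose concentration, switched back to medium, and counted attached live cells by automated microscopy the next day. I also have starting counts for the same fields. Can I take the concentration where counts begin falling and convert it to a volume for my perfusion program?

Best answer: That conversion would blame every lost cell on shrinkage, and it could make your cells look less tolerant than they are. Although sugar seems gentler than salt, it can harm endothelial monolayers more at the same nominal osmolality. Switching entirely to salt risks a limit that is unsafe in sugar. You need both on the same chip.

1. Make paired sucrose and NaCl solutions at 500 to 4000 mOsm/kg, in increments of 500, using one isotonic HEPES saline with calcium and magnesium.

2. Weigh solutes per kilogram of water. At molality m, sucrose contributes about m(1 + 0.095m) Osm/kg and NaCl contributes 1.85m to 2.0m, increasing with concentration. Check with an osmometer, since assuming ideal sucrose overshoots the highest target by about 30%.

3. Take starting counts, then expose paired channels for 15 minutes at the same temperature. Give isotonic control channels identical exchanges.

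4. Restore isotonic buffer, culture for 24 hours, and recount. Your yield Y is the after-to-before count ratio divided by the control ratio.

5. For each solute, fit Y = A + (1 − A)/(1 + (ΔM/B)^C), where ΔM is osmolality above isotonic and A, B and C are free constants.

6. Overlay the fits, which is the step that matters most. If they coincide, shrinkage is a reasonable explanation. If they separate, remeasure the solutions and search your images for bare patches. Viscous sucrose might strip cells, or entering salt might reduce shrinkage, but neither is established.

7. Pick an osmolality before either curve declines appreciably. Divide isotonic osmolality by it to obtain the smallest allowed fraction of osmotically active volume, then test your full perfusion program.

The evidence for sucrose being harsher is narrow, and labs disagree, so let your own channels show the size and direction of any gap. Swelling and cryoprotectant toxicity need their own runs.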